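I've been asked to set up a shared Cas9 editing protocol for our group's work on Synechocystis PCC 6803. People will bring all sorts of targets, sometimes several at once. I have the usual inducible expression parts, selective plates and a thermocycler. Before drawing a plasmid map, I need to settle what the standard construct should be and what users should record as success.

My instinct is to make Cas9 as quiet as possible so that everyone gets transformants. That covers only half of what they need, since it must also work once switched on. A degradation-tagged version would serve people with easy edits, but anyone aiming at three sites together would seldom get even one. Too little induced Cas9 is the likely reason.

The standard will therefore be Cas9 with no tag, behind Ptrc, its whole leader and riboswitch B, on RSF1010 alongside the template and a weakly expressed guide. I should warn users that versatile doesn't mean universal: some sites give no edits, and kilobase insertions and complete triples are scarce.

The instructions will be to select without inducer, move fresh colonies straight onto 0.25 mM theophylline, and screen the green, unbleached ones by PCR 10–14 days later.

What about scoring by kill? That would mislead, because cells can survive in large numbers and be fully edited, as at nblA. Our record sheet will define success as loss of the wild-type allele.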